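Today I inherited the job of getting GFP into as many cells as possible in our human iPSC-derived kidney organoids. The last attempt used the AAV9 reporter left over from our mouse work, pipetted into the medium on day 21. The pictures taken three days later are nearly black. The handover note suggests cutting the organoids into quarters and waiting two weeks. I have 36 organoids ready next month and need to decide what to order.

Before I cut anything, I should question the capsid. AAV9 earned its name in animals and often disappoints in a dish. I'll order AAV6, which can light up most of an intact kidney organoid, and run it beside AAV2 and our AAV9 with the same GFP cassette. Each goes into the medium at 100,000 vector genomes per cell, with some wells left untreated. At 72 hours I'll section some organoids and dissociate others for flow cytometry, since the evidence for organoid coverage is thin. Quartering and longer incubations can wait for that answer.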